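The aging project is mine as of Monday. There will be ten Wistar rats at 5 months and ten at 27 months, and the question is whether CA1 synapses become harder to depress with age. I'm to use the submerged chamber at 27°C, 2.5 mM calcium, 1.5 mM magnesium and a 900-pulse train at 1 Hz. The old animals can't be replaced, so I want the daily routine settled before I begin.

I should record every rat in two windows, 3–5 and 5–7 hours after dissection, and treat them as separate age comparisons. If I dissect at nine, that means one train around one o'clock and another, on a new slice, around three.

Starting at half past ten would waste precious tissue, because long-term depression isn't there at 1–3 hours. In the first of my windows, I expect the old rats to show no more than about half the adult depression. In the second, both should depress strongly, with little between them. Choosing just one window would effectively choose my conclusion, and averaging the two would blur the deficit away.

My record sheet needs columns for dissection time, train start and elapsed hours. I mustn't relax about matching in the afternoon, as depression may still be increasing at 5–7 hours in Wistars. If an old rat's train slips to six and a half hours, I'll run an adult at that time too.

I'll set up the results figure now with two panels, one per window.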